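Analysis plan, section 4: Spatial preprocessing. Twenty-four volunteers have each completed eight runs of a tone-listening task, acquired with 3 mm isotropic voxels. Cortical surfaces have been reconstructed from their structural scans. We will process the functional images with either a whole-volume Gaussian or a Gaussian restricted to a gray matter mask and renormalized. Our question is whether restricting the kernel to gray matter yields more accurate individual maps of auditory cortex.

Cortex is only about one voxel thick at this resolution, so a masked kernel pools far fewer voxels than an unmasked kernel of the same FWHM. It could therefore score better merely by altering the data less.

Odd runs will supply the reference. Even runs will be analyzed unsmoothed and with each kernel at 3, 6, 9 and 12 mm.

For each participant, we will send 500 unit-variance white noise images through every pipeline, resampling included. The reciprocal of each gray matter voxel's output variance gives its effective voxel count, N. The primary contrast will pair each masked kernel with a narrower whole-volume Gaussian of equal median N. Because real noise is spatially correlated, we will check this pairing against model residual variance.

Dice, correlation and absolute error will be graphed against N. Masking will be credited only for an advantage at equal N. Should neither kernel outperform unsmoothed data, the better one will be described as less damaging to agreement. Run-to-run reliability and the gray matter fraction of activation will be separate outcomes.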